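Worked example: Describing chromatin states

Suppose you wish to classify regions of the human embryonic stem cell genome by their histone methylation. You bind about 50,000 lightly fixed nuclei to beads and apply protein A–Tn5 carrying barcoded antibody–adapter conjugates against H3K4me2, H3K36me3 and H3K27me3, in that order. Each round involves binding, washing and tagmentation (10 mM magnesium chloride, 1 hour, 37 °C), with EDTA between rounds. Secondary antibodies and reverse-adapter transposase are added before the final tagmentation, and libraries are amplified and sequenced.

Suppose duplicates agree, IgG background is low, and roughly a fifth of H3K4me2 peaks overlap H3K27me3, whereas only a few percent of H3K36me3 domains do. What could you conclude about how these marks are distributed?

It helps to follow one nucleosome through the procedure. Its nucleus has been lightly fixed and washed free of the cofactors that methyltransferases and demethylases need, so its marks should change little during the waits or the three hours at 37 °C. When its antibody arrives, tethered Tn5 sits idle until magnesium is added, then inserts barcoded adapters into nearby DNA. EDTA stops the reaction, while crosslinks and bound Tn5 hold the cut DNA in place. In the last round, it is still reporting the marks it had at fixation.

The first round could nevertheless use up or shield its linker DNA, so that a nucleosome carrying both H3K4me2 and H3K27me3 reports only the former. To erase an overlap between peaks, however, this would have to happen across most of the region in most nuclei. Tagmentation captures only a fraction of available sites, and Polycomb domains span many nucleosomes, with about 100,000 copies of each locus in your sample. H3K27me3 also appears at a fifth of the H3K4me2 peaks despite going last. Some weak overlaps may be lost, but the pattern should survive.

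Our nucleosome might instead receive the wrong barcode from leftover transposase. Attaching adapters to antibodies and washing between rounds limits this. Substantial carryover should also make the consecutive H3K36me3 and H3K27me3 rounds look alike, and they barely overlap.

You can conclude that most H3K4me2 regions lack detectable H3K27me3, consistent with active or primed promoters and enhancers, while a substantial minority carry both, as expected for bivalent regions in embryonic stem cells. H3K36me3 and H3K27me3 occupy largely separate territories, consistent with transcribed gene bodies and Polycomb-repressed domains. These are regional overlaps across a population, so the percentages depend on peak calling and do not establish that two marks share a nucleosome or cell.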